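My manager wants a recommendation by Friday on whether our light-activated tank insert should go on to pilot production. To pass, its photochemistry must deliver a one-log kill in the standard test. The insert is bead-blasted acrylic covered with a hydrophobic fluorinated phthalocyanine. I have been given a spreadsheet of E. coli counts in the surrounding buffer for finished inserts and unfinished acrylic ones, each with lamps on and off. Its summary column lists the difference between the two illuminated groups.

The control inserts expose rough acrylic, which the finished ones cover up. That coating can nearly eliminate adhesion, so the summary column may deduct a nonexistent loss and fail a good product. This isn't established for every coating, so I'll check our lamps-off counts. Using L = log10(initial count / final count), I'll calculate [L(finished, on) − L(finished, off)] − [L(unfinished, on) − L(unfinished, off)] and judge that against the one-log requirement. If finished inserts lose almost nothing unlit and the unfinished runs agree, essentially their entire reduction counts toward passing.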